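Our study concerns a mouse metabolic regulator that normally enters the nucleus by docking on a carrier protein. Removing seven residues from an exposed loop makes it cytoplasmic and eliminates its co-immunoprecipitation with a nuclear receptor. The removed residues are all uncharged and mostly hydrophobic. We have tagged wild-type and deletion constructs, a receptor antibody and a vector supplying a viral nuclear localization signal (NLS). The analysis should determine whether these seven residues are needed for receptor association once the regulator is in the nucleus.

A hasty report would call the loop a receptor-binding site, overlooking that the mutant and the receptor now occupy different compartments. We must bring them together before judging association, and adding the viral NLS is a suitable way to do it.

That approach becomes ambiguous when the deleted segment is itself a short basic motif resembling an NLS. The added signal might then supply similar binding chemistry along with import. Our missing segment is uncharged and largely hydrophobic, so a strongly basic peptide is no plausible replacement for it. The ordinary rescue can go ahead.

First, attach the NLS beside the terminal tag in both the wild-type and deletion constructs. Keep the two original constructs for comparison, and include an unrelated protein with the same tag and NLS to measure nonspecific recovery.

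Second, express the constructs at comparable levels and image them with a DNA stain. Proceed only if the modified deletion mutant reaches the nucleus about as well as wild type does.

Third, prepare extracts that release the receptor, precipitate through the tag, and wash every sample identically. Probe inputs and precipitates for both proteins so that poor expression or capture cannot be mistaken for poor association.

Fourth, compare receptor recovery per amount of precipitated regulator, and repeat with independent transfections. The decisive comparison is between the two regulator constructs carrying the NLS, because they differ only in the seven residues.

Comparable recovery above background will mean that these residues are dispensable for association in this assay once import is supplied. Continued loss despite nuclear localization will suggest an additional contribution, either to the complex or to the regulator's folding. Partial recovery will be reported as partial. None of these outcomes will establish direct contact, since other proteins in the extract could bridge the pair.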